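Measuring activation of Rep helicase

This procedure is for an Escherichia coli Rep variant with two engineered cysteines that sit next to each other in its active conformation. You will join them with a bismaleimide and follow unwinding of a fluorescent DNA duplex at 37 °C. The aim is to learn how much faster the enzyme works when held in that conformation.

Untreated mutant is the usual baseline, but it may already be locked. Geobacillus stearothermophilus PcrA N187C/L409C locks itself through a spontaneous disulfide, so check Rep too.

1. Split one preparation into untreated and crosslinked aliquots to exclude batch differences.
2. Assay both at equal, limiting concentrations in 0, 10, 50 and 100 mM fresh dithiothreitol (DTT). PcrA-driven amplification near 65 °C tolerates 10 mM and is inhibited above roughly 50 mM, but Rep may differ.
3. Measure activation at the dose that most inhibits untreated enzyme while sparing crosslinked enzyme, because DTT breaks only the disulfide lock.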